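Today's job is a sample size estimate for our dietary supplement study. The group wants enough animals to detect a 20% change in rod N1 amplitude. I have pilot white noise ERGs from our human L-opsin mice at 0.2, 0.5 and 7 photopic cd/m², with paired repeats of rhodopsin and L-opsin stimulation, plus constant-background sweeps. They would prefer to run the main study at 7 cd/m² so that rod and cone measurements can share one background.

The choice of 7 cd/m² stands out. In this line, rhodopsin stimulation at around 2.5 to 10 cd/m² can yield a reversed cone-like waveform nearly as big as the direct cone response. Its dip near 40 ms would pass for N1, and I would power the study on the wrong signal. Labs disagree about this, so I'll test it in the pilot.

I'll cross-correlate all sweeps with pigment excitation, using the constant-background ones to gauge noise. Before measuring anything, I'll compare each rhodopsin trace with the 0.2 cd/m² rod trace and the negated L-opsin trace at its own level, keeping the sign of each correlation. An early positive wave near 15 ms and a match to the negated cone trace would indicate reversal.

Any reversed level gets reported separately, unaltered, and contributes no rod amplitude, not even zero. I'll then recommend a rod-shaped level whose repeats agree, and measure N1 against the first 6 ms. The power calculation will use 20% of that mean and the between-mouse standard deviation.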